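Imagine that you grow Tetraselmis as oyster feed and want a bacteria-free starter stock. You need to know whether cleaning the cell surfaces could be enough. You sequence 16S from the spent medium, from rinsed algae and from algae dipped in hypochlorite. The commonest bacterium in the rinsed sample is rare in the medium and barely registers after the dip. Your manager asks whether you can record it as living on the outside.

Notice that your only evidence of location comes from a chemical that destroys DNA, which is the very thing you measured. To answer yes, you would have to trust that it spared everything inside the alga, and you haven't tested that. Even if it did, a bacterium that multiplies internally might have a far more numerous stage outside. Strip that away and the reads collapse, while the source remains.

So a true inhabitant can slide from something like a third of the reads to a few percent. We have little evidence on how often that happens, or which explanation is right, and surface bacteria decline as well. You have to check your own alga.

For now, give your manager both percentages and say that the bacterium is closely associated but its location is unresolved. Then hybridize a fluorescent probe specific to it, running an antisense control alongside. Collect confocal stacks and view them from the side to separate signal on the wall from signal within. Examine plenty of cells, because most may carry none.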